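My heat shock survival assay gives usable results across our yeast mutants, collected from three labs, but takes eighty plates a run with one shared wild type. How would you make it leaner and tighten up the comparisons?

I'd replace spread plates with counted spots and compare each mutant with its own parent, since backgrounds differ in heat tolerance.

1. Request each lab's parent, keeping the shared wild type as a control between runs.
2. Grow everything to an OD600 of about 0.5, because tolerance rises sharply as glucose runs out.
3. Heat 50 µl aliquots in a thermocycler at your current settings, keeping unheated controls.
4. Make tenfold dilutions with a multichannel and spot 5 µl on well-dried plates, eight series per plate. Count while colonies are still separate.
5. Compare log survival with the matched parent across three separate days.

That should need roughly ten to fifteen plates. Keep spread plates for differences around twofold or less, and remake key mutants in one background if their parents are unavailable.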